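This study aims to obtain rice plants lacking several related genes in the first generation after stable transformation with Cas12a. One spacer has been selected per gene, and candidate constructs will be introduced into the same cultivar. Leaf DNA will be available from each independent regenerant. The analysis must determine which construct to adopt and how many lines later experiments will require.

The reference construct will express nuclease and guides from separate strong Pol II promoters, with every crRNA between its own hammerhead and HDV ribozymes. We will not assume that self-processing by Cas12a makes simpler constructs equivalent. Compact arrays with ribozymes only at their ends can edit poorly despite a dedicated promoter, and individually flanked guides yield fewer complete knockouts when they share the nuclease transcript. Because findings across laboratories are mixed, we will verify this ranking under our conditions.

Each complete architecture will carry identical spacers and be represented by at least 30 independent lines. Every target will be classified as wild type, monoallelic, biallelic or chimeric, with restriction assays confirmed by amplicon sequencing.

The primary endpoint will be f, the observed proportion of lines biallelic at all targets. Counting any edit as a success would overstate the supply of complete knockouts. We will adopt the construct with the highest f and subsequently regenerate at least ln(0.05)/ln(1-f) lines, rounded up, for a 95% chance of obtaining a fully biallelic plant.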